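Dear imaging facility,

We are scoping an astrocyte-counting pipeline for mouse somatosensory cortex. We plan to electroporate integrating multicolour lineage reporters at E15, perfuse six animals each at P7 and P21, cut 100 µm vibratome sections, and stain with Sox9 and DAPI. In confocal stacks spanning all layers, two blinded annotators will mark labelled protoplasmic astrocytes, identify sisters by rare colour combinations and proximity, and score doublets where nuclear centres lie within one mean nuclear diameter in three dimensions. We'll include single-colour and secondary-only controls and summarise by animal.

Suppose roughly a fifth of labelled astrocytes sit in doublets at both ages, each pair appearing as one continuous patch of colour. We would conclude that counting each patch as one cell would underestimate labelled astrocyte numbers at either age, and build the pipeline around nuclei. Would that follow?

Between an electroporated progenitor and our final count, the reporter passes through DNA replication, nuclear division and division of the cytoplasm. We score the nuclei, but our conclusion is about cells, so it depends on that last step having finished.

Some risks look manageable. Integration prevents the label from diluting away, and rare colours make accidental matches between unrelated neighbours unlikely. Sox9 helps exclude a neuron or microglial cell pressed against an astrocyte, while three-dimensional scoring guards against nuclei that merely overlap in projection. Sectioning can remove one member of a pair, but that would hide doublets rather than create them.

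When would two nuclei fail to mean two cells? That would be a real concern in injured or diseased tissue, where multinucleate astrocytes can appear, or if we saw pairs only while cells were actively dividing. Here we are examining ordinary developing cortex, whose astrocytes normally have one nucleus and multiply locally, leaving neighbours of the same colour. The pairs are also just as common at P21, when division has nearly stopped, so cells caught partway through it cannot plausibly explain them.

We would also need more evidence if we were reading doublets as a measure of proliferation, since sisters may stay side by side long after dividing. Our claim, however, concerns only how many cells a patch holds, and two cells counted as one are an undercount whenever they were born. For every 100 labelled astrocytes, 80 singles and 10 pairs make 90 patches, so patch counting would run about 10 per cent low at either age.

The conclusion would follow, and we should go ahead as planned and build the pipeline around nuclei.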